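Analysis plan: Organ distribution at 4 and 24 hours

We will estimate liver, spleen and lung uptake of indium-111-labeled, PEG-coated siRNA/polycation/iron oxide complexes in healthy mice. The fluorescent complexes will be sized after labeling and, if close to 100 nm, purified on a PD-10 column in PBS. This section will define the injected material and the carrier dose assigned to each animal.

The injected material will be the column pool after sterile 0.22 µm filtration. The earlier size cannot qualify it, because these complexes emerge from desalting with an added micron-scale population, as established for one PEG-coated iron oxide platform with nonradioactive indium. Filtering eliminates that population at about 80% recovery for the step.

Stock concentration would overstate the dose, so we will measure the filtrate by fluorescence against matching particle standards. Each volume will equal dose per kilogram times body mass over filtrate concentration. All reported carrier doses will use that measured value.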